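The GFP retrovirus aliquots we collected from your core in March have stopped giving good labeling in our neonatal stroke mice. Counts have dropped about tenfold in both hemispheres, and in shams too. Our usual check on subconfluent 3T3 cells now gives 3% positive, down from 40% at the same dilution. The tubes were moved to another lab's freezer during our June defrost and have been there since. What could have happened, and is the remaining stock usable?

The stock has most likely lost infectivity through warming. Your 3T3 result implies a roughly 15-fold titer drop, enough to explain the mice, so I wouldn't use it for experimental animals.

There are two main possibilities:

1. The tubes thawed and refroze around the June move. Ask whether they traveled on dry ice, and look for liquid frozen in the caps or along the sides.
2. The new freezer is too warm or fluctuates. Confirm that it is a -80°C unit, and check its log and whether the box sits by the door.

The quickest test is to titer your stock beside a March aliquot that never moved, if one remains, or another known good lot. If only yours is low, the stock is damaged. If both are low, repeat with fresh cells and polybrene.

The remaining tubes are fine for cell culture after retitering, but you can't inject 15 times the volume into a pup, and reconcentrating small aliquots rarely pays. Request a fresh batch, carry it on dry ice, and keep single-use aliquots at the back of a monitored -80°C freezer, testing one before each cohort.

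Flag all animals injected since June, because their counts can't be pooled with earlier ones. Cell fate proportions may still be usable against concurrent shams if enough cells were labeled.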